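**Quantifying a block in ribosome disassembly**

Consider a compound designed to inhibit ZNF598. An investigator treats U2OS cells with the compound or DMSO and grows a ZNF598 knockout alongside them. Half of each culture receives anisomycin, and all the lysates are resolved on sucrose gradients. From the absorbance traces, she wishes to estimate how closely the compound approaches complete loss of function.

Measure the shift from polysomes into both 60S and 80S, because this is what ZNF598 loss suppresses. Halfmers, although they resemble splitting products, still form in anisomycin-treated knockouts. Including them understates inhibition, so they are reported separately.

For each of the three regions, Δ is its share of total ribosomal absorbance with anisomycin minus its share without. Percentage inhibition equals 100 × (ΔDMSO − Δcompound)/(ΔDMSO − Δknockout). Regions with control differences well above noise are averaged. The composite remains provisional, and agreement among the regions should be checked.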